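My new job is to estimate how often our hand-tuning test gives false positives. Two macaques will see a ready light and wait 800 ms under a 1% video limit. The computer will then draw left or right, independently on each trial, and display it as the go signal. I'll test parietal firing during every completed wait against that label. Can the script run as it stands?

These waits are still only to within a limit, and slight movements can pass beneath it. When an animal knows which hand is wanted, those movements can differ by instruction, and can probably create a burst of tuning that resembles selection. That would spoil a supposedly empty comparison.

But it requires the animal to have some information about the instruction. During my window, the draw hasn't happened. A monkey can fidget, guess or favour its right hand, and none of that can track a future independent draw. Keeping every completed wait also prevents later success from sorting the guesses.

I'll run the script unchanged. At a significance level of 0.05, a well-calibrated test should flag about one neuron in twenty.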